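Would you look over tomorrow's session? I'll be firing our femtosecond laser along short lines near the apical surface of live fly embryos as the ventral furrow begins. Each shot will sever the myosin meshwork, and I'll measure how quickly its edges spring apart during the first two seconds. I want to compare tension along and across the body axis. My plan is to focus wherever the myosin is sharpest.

Your focus is the right one. Aiming at the vitelline membrane becomes important when a laser burn has to fasten the epithelium in place during invagination. In that job, day-to-day experience is that burns a few micrometres too deep hold at first and then come away.

Your shots sever the meshwork, and its free recoil is the signal. Nothing is being fastened, so there is no attachment whose loss could alter the result.

Focus on the apical myosin and use your normal cutting settings. Make one cut per embryo, either parallel or perpendicular to the anterior–posterior axis, with the same length and stage in both groups. Record at your usual fast frame rate, plot the distance between the edges against time, and take the initial slope.

Recoil reports tension at right angles to the cut, given similar resistance to movement, so faster opening of transverse cuts indicates greater tension along the body axis. Go ahead tomorrow in the sharpest myosin plane and compare initial speeds between the two orientations.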